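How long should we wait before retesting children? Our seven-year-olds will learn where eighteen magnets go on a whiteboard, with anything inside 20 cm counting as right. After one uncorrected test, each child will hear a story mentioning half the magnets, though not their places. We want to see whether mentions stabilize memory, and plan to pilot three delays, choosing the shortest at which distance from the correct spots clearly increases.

Differences in ability between children needn't trouble you, as each supplies both conditions. Your schedule, however, rests on detecting change from a standard that the learners never had to meet closely. Under such teaching, people tend to store a near miss of their own, which is probably also what a later mention reawakens. That memory can decay considerably while getting hardly any farther from the standard.

A magnet first placed 15 cm too low might later go 8 cm to one side, yet be only 2 cm less accurate. Your pilot could suggest that almost nothing is forgotten at a perfectly useful delay, steering you toward one so long that children mostly guess. The same score could then hide the story's benefit, even after adjustment for starting error. I'm reasoning from screen tasks, so treat this as something to check in your children.

Photograph the board at both pilot tests. For each magnet, measure how far it has moved from the child's own first placement, as well as how far it ends from the correct spot. Set aside first placements that look like guesses. Ignoring which magnets were mentioned, see whether average movement is less than average final error for most children. If it isn't, the early misses may be mostly noise, and your present score is safer. If it is, choose a delay with appreciable movement but few wild guesses, make movement your primary outcome, and keep accuracy as the second.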